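Dear student,

Would five reporters convince you more than one? Cell biologists time protein export by freeing a tethered fluorescent cargo with biotin. After long starvation it can lag while other assays look normal, possibly because release itself slows. More cargoes on that tether cannot settle the matter, since each inherits the doubtful step. Now consider your project.

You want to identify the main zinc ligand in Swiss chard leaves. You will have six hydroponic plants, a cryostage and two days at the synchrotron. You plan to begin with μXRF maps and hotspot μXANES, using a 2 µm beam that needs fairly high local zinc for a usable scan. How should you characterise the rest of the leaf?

Moving the beam off the hotspots is tempting, but that check would inherit the first measurement's limitation, and could agree for that reason alone. Extra points are your extra cargoes, and the need for ample zinc is their tether. You could mistake the ligand of enriched cells for the main one. For chard this is only a suspicion, and I cannot tell you which ligand will prevail.

An off-hotspot point that scans well may still be zinc-rich, so it cannot speak for dilute tissue. Compare your hotspots with bulk XANES, which includes zinc at every concentration. Use a broad beam on intact, matched leaves, or keep them frozen, because fresh grinding can mix zinc with vacuolar acids. Apply one set of standards and one energy calibration, and name the main ligand from the bulk fit.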